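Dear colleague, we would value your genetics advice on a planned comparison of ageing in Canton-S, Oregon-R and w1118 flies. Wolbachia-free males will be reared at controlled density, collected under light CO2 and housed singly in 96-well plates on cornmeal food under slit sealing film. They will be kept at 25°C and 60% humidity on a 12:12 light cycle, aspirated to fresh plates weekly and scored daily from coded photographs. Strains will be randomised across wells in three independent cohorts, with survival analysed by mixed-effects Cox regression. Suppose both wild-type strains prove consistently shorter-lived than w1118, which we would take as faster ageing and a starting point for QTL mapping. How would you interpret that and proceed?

Before mapping anything, we need to consider what these flies would be dying of. Survival serves as a measure of ageing in ordinary vials because flies have room to move and a large, moist food supply replaced every two or three days. Here each male has a fraction of a millilitre of space and a tiny food plug kept for a week under slit film. At 60% humidity that plug may dry and shrink, while fresh food is a sticky surface he can hardly avoid. Deaths could reflect dehydration, underfeeding, entrapment or injury.

Those hazards need not affect the strains equally. The white mutation impairs vision and alters biogenic amines and behaviour, and the stock has its own genetic background. If the red-eyed males respond to confinement with more activity or escape attempts, they could die sooner without ageing faster. We cannot be sure of that mechanism, but both wild types losing to the mutant is compatible with it. Three cohorts would reproduce such an effect faithfully, and QTL mapping could then find real loci for tolerating the plates.

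Several other explanations are well covered. Randomisation deals with edge wells, controlled density limits larval crowding effects, and Wolbachia is excluded. Brief CO2 exposure is unlikely to explain a large lifelong difference. A photograph can mistake a resting fly for a dead one, but later images should correct that.

For now, I would read the result as a strain difference in survival in these plates, with a substantial risk that housing causes it. We should make one addition before mapping: run the three strains singly in standard vials, changed every two or three days, alongside the plates. If the gap persists at a similar size, mapping lifespan is reasonable, whereas if it collapses or reverses, housing is the likely cause. I am confident the plates alone cannot establish faster ageing.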